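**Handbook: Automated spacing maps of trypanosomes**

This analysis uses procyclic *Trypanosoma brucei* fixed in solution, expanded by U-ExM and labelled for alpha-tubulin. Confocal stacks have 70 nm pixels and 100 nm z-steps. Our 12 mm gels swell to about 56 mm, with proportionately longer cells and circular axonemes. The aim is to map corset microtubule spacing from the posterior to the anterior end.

Most people first filter around 50 nm × 4.7 = 235 nm. However, expect nearer 300 nm, apparently sixfold, even when everything else matches the gel.

1. Average-project the corset layer in ten flat patches to isolate its stripes.
2. Search their Fourier transforms across 190–470 nm, because narrow searches can miss the peak.
3. Verify the dominant band: keeping it should preserve the stripes, and deleting it should suppress them.
4. Centre the window on your mean and cover the spread, probably 240–380 nm, since preparations can differ.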